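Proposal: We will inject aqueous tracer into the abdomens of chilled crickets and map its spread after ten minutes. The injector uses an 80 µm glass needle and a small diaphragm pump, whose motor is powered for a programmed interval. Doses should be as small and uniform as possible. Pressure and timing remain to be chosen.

Review: Each dose depends on pressure rising from nothing until it overcomes an opposing force. Where that rise is sluggish, the onset of flow probably wanders, and only long, generous pulses deliver consistently. Here the motor must start up against the meniscus and any body pressure. I suspect that a cautious, low setting would force larger doses and blur your maps.

For a similar pump with a 110 µm needle in oil, maximum pressure for 10 ms or less gives the smallest repeatable drops, roughly 25 nL. Lower pressure gives about twice that. The evidence is thin and doesn't cover animals.

Begin in oil at full pressure and 10 ms, and trim 1–2 ms at a time to find the shortest stable pulse. Then sweep both pressure and duration in spare crickets, measuring extracted tracer and checking for injury before you fix the dose.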